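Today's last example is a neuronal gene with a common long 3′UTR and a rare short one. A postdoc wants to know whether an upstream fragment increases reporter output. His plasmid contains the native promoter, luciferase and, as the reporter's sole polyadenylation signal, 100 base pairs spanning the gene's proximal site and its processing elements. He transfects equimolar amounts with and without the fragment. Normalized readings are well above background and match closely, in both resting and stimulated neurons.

Remember when a flat reporter can mislead you for a gene like this. It happens when the vector supplies the SV40 site, where cleavage is so nearly complete that an enhancer cannot improve it.

Now look at how his reporter ends. It already depends on the gene's own proximal site, so a net gain from either transcription or cleavage had room to appear. He can take the ordinary ratio, with fragment over without, attach a confidence interval from independent transfections, and conclude that the fragment did not detectably increase reporter output in these neurons.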